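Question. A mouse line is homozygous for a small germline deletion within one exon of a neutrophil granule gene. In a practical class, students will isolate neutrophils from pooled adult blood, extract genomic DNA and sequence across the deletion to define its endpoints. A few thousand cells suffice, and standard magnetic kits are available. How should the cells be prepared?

Model answer. Purification leaves material behind, which misleads when the lost portion differs in the quantity being measured. Thus, keeping only a protein complex's main gradient peak can miss a shed fragment rich in label. Among mouse blood neutrophils, bound platelets reduce recovery by negative selection, probably because aggregates are discarded. Depleting donor platelets can help when cells are scarce.

That loss may well happen here, but the deletion is inherited and identical in lost and recovered cells. No shift between them can move its endpoints, and even a poor harvest supplies far more DNA than is needed. The class should collect anticoagulated blood from untreated mice, use standard negative selection, and amplify and sequence across the deletion.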